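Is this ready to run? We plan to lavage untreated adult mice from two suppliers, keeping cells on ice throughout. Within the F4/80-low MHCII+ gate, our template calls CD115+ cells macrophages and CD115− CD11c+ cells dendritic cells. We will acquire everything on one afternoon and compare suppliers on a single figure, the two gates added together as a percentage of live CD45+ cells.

**Best answer:** Most people would worry about losing surface CD115 as samples warm, but yours stay on ice.

More interesting is that you assign a lineage by one marker. When a second population shares such a marker, its members are credited to the first. That happens here, because CD115+ CD11c+ peritoneal cells include both monocyte-derived macrophages and apparent dendritic cells. Anyone wanting separate counts must split them by intracellular RELMα, positive for macrophages and negative for dendritic cells, since CD64 and CD206 won't resolve them.

For the error to matter, though, your result must depend on which gate a cell enters. You are adding the gates together. Whatever the macrophage gate wrongly gains, the dendritic gate loses, and the sum is unchanged for either supplier. Run the surface panel as planned and report the combined percentage.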